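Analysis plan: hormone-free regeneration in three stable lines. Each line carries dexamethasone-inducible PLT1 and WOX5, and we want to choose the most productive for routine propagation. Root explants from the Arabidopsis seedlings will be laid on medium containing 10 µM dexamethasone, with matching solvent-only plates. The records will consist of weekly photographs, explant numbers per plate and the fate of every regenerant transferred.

Induction through the medium is a concern in stable PLT1/WOX5 tomato, where it covers leaf explants with structures that never pass the globular stage. That material calls for an alginate bead loaded with 10 µM dexamethasone on the upper leaf surface, which gives fewer embryos but allows them to mature. Our explants are Arabidopsis roots, which regenerate on dexamethasone medium, so we will use the plates as proposed.

Either continuous exposure or a pulse of five to seven days is suitable. We will give every line seven days at 10 µM and then transfer the roots to medium without inducer or hormones. Solvent controls will be moved on the same day.

The primary outcome will be the number of rooted plants divided by the number of starting explants, including those that never respond. We will calculate this for each plate and treat plates as replicates. All lines will be scored at the same age and reported alongside their controls, with the variation between plates. The line that most reliably yields plants will go forward.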